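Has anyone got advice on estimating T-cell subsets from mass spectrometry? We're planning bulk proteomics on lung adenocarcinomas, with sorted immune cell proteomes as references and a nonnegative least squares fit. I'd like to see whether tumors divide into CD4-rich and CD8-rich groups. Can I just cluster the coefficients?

Your coefficients will come from a solver dividing signal between two very similar profiles while minimizing squared error. One protein missed by ten units weighs as much as a hundred missed by one.

With TCGA RNA-seq and microarray references, thyroid carcinoma and uterine carcinosarcoma give anticorrelated CD4 and CD8 estimates, likely because a few extreme genes tip that division. Proteomics is a different setting, but check for the pattern, since it could mimic exactly the groups you want.

Get Pearson's r for the two coefficients across tumors. Above -0.3, stay with your ordinary fit, remembering that a pass doesn't certify it. At or below that, try identifying the most abundant signature protein in each tumor, taking all of those out of every tumor and reference, and solving again. Loop until r is above -0.3, logging the removals and correlations.

Even for RNA, this hasn't been shown to bring estimates closer to the truth. It can strip out real subset markers, and the final r merely reflects where you stopped. Stain sections for both subsets before calling any clusters biological.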